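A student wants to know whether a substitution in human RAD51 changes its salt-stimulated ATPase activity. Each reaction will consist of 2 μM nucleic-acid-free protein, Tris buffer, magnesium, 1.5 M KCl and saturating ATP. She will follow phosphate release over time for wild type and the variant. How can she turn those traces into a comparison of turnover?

Each ATP hydrolyzed releases one phosphate. While little substrate has been consumed, phosphate therefore accumulates as

P(t) = P₀ + (kE + b)t,

where P₀ is the starting phosphate, E is the protomer concentration, k is turnover and b is the rate of nonenzymatic hydrolysis. A protein-free blank gives b. Subtracting its slope from the sample slope s leaves k = (s − b)/E.

When long ssDNA is the activator, k also depends on how much DNA is supplied. An excess slows wild-type human RAD51 and can disguise a slow variant, which is why those comparisons use 3 nucleotides per protomer. Here salt is the activator and the tubes contain no DNA, so there is no ratio to set or titrate.

Because E is identical for the two proteins, it cancels:

k(variant)/k(wild type) = [s(variant) − b]/[s(wild type) − b].

She should keep her recipe, fit the early linear portions of replicate traces, and report this ratio with its uncertainty as relative salt-stimulated turnover.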